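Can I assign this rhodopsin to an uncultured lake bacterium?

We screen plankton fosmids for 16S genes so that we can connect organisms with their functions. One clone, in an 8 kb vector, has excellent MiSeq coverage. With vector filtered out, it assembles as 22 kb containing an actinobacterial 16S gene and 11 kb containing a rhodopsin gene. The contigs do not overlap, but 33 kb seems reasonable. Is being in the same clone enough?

Two contigs can arise when a repeat or gap interrupts one insert, but also when ligation builds a circle running vector, first insert, vector, second insert. Short reads merge the identical vector copies, and filtering erases the boundaries. Your clone would measure 41 kb in the first case and 49 kb in the second, both within lambda's packaging range of about 38 to 52 kb. The rhodopsin could thus belong to another organism.

You can find out as follows.

1. Use unfiltered reads from a restreaked colony to count contig ends that meet vector. Two indicate one insert, and four suggest two inserts. Restreaking matters because mixed clones also give four.
2. Calculate median vector depth divided by median insert depth. It should approximate the number of backbones, although coverage bias can mislead and pooling without barcodes makes it meaningless.
3. Most importantly, assemble the whole circle from long reads, leaving vector in. Each backbone must be crossed completely by reads anchored in unique DNA on both sides.
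4. Digest with an enzyme that cuts once in the backbone and nowhere else. Expect one fragment for an ordinary clone or two for a double construct, adding up to the assembled size.

The first two checks rest on geometry and have not been validated, so rely on the last two. How often double constructs form is uncertain.

If vector separates the contigs, classify and annotate each independently, allowing for genes cut short at the edges. The 16S gene then cannot identify the rhodopsin's owner, and any phenotype needs tracing by subcloning. If reads or a sequenced PCR product join the contigs directly, treat them as one insert. Gene order within each holds either way.

Meanwhile, report two contigs of unknown linkage, representing either an interrupted insert or separately cloned fragments.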